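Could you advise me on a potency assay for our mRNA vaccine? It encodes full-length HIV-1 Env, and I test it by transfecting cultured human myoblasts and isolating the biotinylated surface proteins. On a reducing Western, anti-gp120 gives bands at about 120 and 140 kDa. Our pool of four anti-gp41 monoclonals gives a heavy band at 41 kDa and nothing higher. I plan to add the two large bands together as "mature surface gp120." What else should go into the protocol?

Keep those bands separate, because the upper one is probably uncleaved gp160, which can migrate near 140 kDa. Pooled antibodies can stain free gp41 heavily and still miss precursor. Your sum would then inflate cleavage by that band's whole share of Env.

Your priority is a parallel blot with an antibody to the membrane-proximal external region (MPER). Confirm that your construct carries the 2F5 epitope, then use 2F5 at 2 µg/ml, including mock-transfected material and known gp160. Specific staining of the upper band, however faint, with none of the lower, supports precursor. Trust a blank only if a comparable amount of control gp160 shows up.

Next, digest denatured, reduced sample completely with PNGase F and probe with anti-gp120. Glycoforms of gp120 converge near 60 kDa, whereas precursor leaves another product near 90. Preferential binding of the lectin GNA (2 µg/ml) to the upper band adds support.

If precursor is supported, approximate cleavage as lower/(lower + upper) from unsaturated, background-subtracted anti-gp120 signals. Evidence for this antibody blind spot comes from one viral clone, so your construct needs these checks.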